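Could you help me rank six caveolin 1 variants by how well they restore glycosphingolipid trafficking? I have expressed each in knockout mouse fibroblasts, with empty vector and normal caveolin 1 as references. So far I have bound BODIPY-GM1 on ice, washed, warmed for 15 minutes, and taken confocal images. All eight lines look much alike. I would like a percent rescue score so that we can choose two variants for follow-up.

A rescue score needs references that differ, and yours should match at 15 minutes. Caveolae bud slowly, so other routes probably dominate early uptake. Missorting emerges after hours of lipid excess, which a longer chase alone does not supply.

Start with the two references. Keep 5 µM albumin-complexed BODIPY-GM1 on the cells for 3 hours at 37 °C. Wash, chase without probe for 1 hour at 37 °C, add 20 nM LysoTracker Deep Red near the end, and image live.

For each cell, calculate F as background-corrected BODIPY intensity inside the LysoTracker mask divided by whole-cell intensity. Empty-vector cells should have bright lysosomal puncta and higher F, while restored cells should show a perinuclear pool.

Published results are mixed and the supporting localization evidence is largely qualitative, so confirm this gap in several clones first. If it holds, load the variants identically at comparable expression and calculate:

Percent rescue = 100 × (F_empty − F_variant) / (F_empty − F_normal).

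Repeat your brief labeling alongside as a matching control. The ranking will describe rescue under lipid excess only.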